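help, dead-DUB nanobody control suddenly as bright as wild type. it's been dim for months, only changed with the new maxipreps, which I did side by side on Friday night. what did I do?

Most likely wild-type plasmid ended up in the mutant tube, through a mislabeled culture, the wrong stock or carryover. If wild type is still bright, it wasn't a straight swap.

Send both maxis for whole-plasmid sequencing and check the catalytic codon, including the raw reads for a mixture. A digest usually won't distinguish them. Meanwhile, transfect old and new preps side by side, if any old DNA remains.

If the sequence is clean, remeasure concentrations by Qubit and check a gel, since excess dead fusion can stabilize a reporter through binding alone. If the old mutant is now bright too, check for detector saturation and thaw fresh cells.

For a wrong or mixed prep, retransform verified DNA and sequence a single colony before scaling up. Set aside any glycerol stocks from Friday's cultures too.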